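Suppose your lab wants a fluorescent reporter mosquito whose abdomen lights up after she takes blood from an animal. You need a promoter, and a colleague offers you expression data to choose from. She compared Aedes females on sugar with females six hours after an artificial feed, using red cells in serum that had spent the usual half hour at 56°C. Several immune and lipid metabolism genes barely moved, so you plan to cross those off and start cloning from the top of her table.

Add a group fed unheated serum before you cross anything off. Take one donor's serum, heat half as she did, and leave half fresh. Mix each with an equal volume of the same red cells, and feed them alongside sugar. Why bother? That half hour is a treatment. It disables blood components that remain active in the gut, and it can alter hundreds of genes, including immune and lipid genes. Your reporter must respond to an animal, whose blood nobody has heated. Choose promoters from unheated versus sugar, and use unheated versus heated to see what her table missed.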